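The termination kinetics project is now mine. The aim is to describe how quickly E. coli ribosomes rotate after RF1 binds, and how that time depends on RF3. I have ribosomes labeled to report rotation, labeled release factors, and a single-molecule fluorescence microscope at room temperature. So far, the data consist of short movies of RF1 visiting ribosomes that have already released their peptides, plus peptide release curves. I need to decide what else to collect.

Above all, I need first termination events. These include a slow, RF3-independent activation step that rebinding skips. Adding the roughly 0.5 s of peptide release to the existing dwell times could leave me tenfold short.

1. I will start with peptidyl-tRNA complexes and omit ribosome recycling factor, so each ribosome gives one first binding followed by rebindings. I will never pool the two classes.

2. I will fix the sample at 20°C. With saturating RF3, I should allow about 30 s for a very short peptide, or 15 s for one of 13 residues. At 30°C it would be about 1 s, so drift matters greatly.

3. I will film for six minutes at 10 frames per second to catch both the wait and the brief steps after it. The dyes should survive about 300 s, because a lifetime equal to the mean wait loses half the events and halves the apparent mean.

4. I will vary RF3 from zero to saturation and fit the mean binding-to-rotation time to τ = 1/ka + (K + [RF3]) / (k0·K + k3·[RF3]). The activation rate is ka, the RF3 dissociation constant is K, and the rotation rates without and with RF3 are k0 and k3. For rebindings I drop 1/ka.

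5. Since the plateau only gives 1/ka + 1/k3, I will fix k3 by timing rotation from the productive arrival of labeled RF3, disregarding its failed visits. It should be near 3 per second.

6. I will check that RF1 departs after rotation at about 1 per second in both classes, and that peptide release really is fast. Then I will run bulk turnover with excess complexes and saturating RF3. Active RF1 divided by the initial release rate should roughly equal my plateau.

These expectations come from short peptides and a single stop codon, so a pilot movie should confirm my recording length.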